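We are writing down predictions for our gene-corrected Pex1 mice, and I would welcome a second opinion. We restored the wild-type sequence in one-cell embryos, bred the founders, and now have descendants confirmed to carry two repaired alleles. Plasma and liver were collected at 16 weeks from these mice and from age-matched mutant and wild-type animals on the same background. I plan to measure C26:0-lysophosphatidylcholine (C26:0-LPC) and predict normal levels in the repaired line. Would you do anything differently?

Keep your prediction of wild-type C26:0-LPC in both plasma and liver, and run the comparison as planned.

The marker needs different handling when an already affected mouse receives liver-directed correction. There it can remain at untreated levels for months while total liver C26:0 recovers, perhaps because of how the pool turns over or because uncorrected tissues supply it. Your mice inherited two repaired alleles. Every tissue has had functional Pex1 throughout life, so they have neither uncorrected cells nor an earlier buildup to clear.

Randomize samples from the three groups across the LC-MS/MS run, and include an isotope-labeled internal standard. Verify that the mutants show their usual elevation. For each sample type, divide the mutant mean minus the repaired mean by the mutant mean minus the wild-type mean. Report that fraction with its confidence interval, expecting a value close to one.

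If a repaired animal has a mutant-like level, treat it as a real discrepancy. Check the sample's identity, repeat the assay and genotype the mouse again.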